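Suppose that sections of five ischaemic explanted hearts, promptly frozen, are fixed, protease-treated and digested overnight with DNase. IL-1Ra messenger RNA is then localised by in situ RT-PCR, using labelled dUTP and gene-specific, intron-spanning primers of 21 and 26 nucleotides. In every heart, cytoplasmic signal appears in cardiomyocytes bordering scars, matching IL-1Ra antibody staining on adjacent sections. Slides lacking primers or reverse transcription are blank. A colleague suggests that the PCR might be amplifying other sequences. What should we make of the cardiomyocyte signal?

The stain responds to labelled dUTP built into DNA, whatever its sequence, so I need to ask what else the polymerase could have made. My first thought in ischaemic tissue is repair of nicked DNA, or priming on leftover genomic DNA. Either would give mainly nuclear signal and would persist without reverse transcription, and repair would also persist without primers. Both slides are blank and the signal is cytoplasmic, so these explanations fail. The same blanks exclude lipofuscin or endogenous detection activity.

My colleague's suggestion is harder to exclude formally, because mispriming on an unrelated cDNA would also need both primers and reverse transcription. But exponential amplification requires two suitably placed, opposing priming sites, which is unlikely for gene-specific primers of 21 and 26 nucleotides at reasonable stringency. And what would I see if the myocytes held no IL-1Ra message? I would expect blank cells, or background broadly following RNA content across the myocardium. To get the observed result, an unintended transcript would have to be enriched in just the cells that an antibody, with unrelated failure modes, also marks. That is a considerable coincidence.

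Could genuine product have diffused from macrophages in the scar? Amplicons can leak from protease-treated cells, but I would expect halos and smearing across cell types around strong sources. Signal within myocyte cytoplasm, backed by protein staining in the same population, fits that poorly.

I would accept the signal as IL-1Ra messenger RNA in cardiomyocytes bordering the scars, and conclude that these cells very probably make the protein themselves. Sequencing the product from a parallel section would answer my colleague directly, but the interpretation need not wait for it. The result establishes location, without measuring how much message is present or showing that it protects the cells.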